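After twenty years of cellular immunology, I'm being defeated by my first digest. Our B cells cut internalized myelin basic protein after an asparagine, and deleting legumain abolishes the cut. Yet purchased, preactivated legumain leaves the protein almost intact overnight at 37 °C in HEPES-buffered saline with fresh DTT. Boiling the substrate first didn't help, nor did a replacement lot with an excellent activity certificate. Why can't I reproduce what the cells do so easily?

My best bet is pH. Legumain works in acidic endosomes and lysosomes, and the activated enzyme unfolds irreversibly around neutrality. In HEPES-buffered saline at 37 °C, both lots would have died early in the incubation.

Try 50 mM sodium citrate at pH 5.5, 100 mM NaCl, 1 mM EDTA and 2 mM fresh DTT. Use a fresh enzyme aliquot and make its dilutions in that buffer too. Start at about one enzyme per 50 substrate molecules, sampling at 0, 15, 60 and 240 minutes on a 15% gel. Check that your substrate stock doesn't raise the final pH, and skip boiling, since myelin basic protein is already largely unfolded.

Run your old buffer alongside, and test both with the reporter substrate Z-AAN-AMC. Activity only in citrate confirms the diagnosis. If neither works, suspect enzyme storage, especially reconstitution in neutral buffer. If the reporter is cut but your protein isn't, try pH 4.5 to 6 and more enzyme.

Should that fail, compare lysosomal extracts from wild-type and knockout B cells at acidic pH, adding purified legumain back to the knockout extract. Rescue there would suggest that the cut needs another lysosomal component.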